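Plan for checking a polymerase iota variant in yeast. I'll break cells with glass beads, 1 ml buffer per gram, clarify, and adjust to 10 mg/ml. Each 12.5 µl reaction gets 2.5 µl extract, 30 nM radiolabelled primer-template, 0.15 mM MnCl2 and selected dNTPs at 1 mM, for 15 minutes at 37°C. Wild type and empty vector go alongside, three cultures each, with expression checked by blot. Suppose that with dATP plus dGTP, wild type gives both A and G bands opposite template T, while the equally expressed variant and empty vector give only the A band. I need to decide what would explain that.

Primer extension is simplest to read with purified enzyme, where every product belongs to one polymerase. Your extract also contains yeast polymerases, which insert A opposite T, as the empty vector shows. The assay still works because G insertion opposite T is a distinctive activity of iota, especially with manganese.

Could the extract be suppressing that activity by binding manganese or degrading substrates? It would have to do so selectively in all three variant cultures, while identically prepared wild-type extracts work, so that is unlikely.

Could the variant be active but more accurate? That would require it to lose G insertion while retaining A insertion, which the host band could mask. It is possible, but losing activity is much easier than gaining that selectivity, and nothing here yet distinguishes the variant from empty vector.

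The likeliest explanation is that the variant is expressed but has little or no polymerase activity under these conditions, through impaired catalysis, DNA binding or folding, and that its A band comes from yeast enzymes. Report loss of detectable iota activity, and make sure you blot the clarified extract itself. I would pursue improved fidelity only if a short time course showed A insertion above empty vector, and would then confirm it with purified protein.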